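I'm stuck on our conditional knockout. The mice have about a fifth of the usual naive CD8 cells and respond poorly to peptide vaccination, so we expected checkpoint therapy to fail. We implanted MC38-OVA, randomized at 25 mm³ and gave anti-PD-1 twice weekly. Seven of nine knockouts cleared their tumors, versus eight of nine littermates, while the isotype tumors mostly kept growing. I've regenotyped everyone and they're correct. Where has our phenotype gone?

Your phenotype is probably hidden by a ceiling effect. OVA is a very strong antigen and 25 mm³ tumors are easy to clear, so even a fifth of the naive CD8 pool can expand enough to do the job.

I'd switch to parental MC38. Labs differ on how well larger tumors respond, so pilot both genotypes at 75 to 100 and 100 to 200 mm³, aiming for roughly half of littermates responding. If you need OVA for tracking, treat later or titrate the antibody down. Keep isotype arms for both genotypes, and allow 15 to 20 per treated group.

If no size separates them, pilot 12 Gy locally plus cisplatin (4 mg/kg intraperitoneally) in all arms at 100 to 150 mm³, starting antibody two days later. This may expose the deficit, probably by releasing antigen and making T-cell expansion limiting.

Meanwhile, check your existing curves for slower regression in knockouts, and count SIINFEKL tetramer-positive cells. Sort those cells and test for deletion too, since Cre escapers can take over a response despite correct genotyping. If knockouts still match littermates in the harder model, deplete CD8 cells to see whether other effectors are compensating.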